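An effect that peaks early can be worn away before a late measurement.

In yeast, silenced chromatin initially shuts out an induced foreign polymerase almost completely. With prolonged induction, transcription leaks through, possibly during brief openings, so a late reading makes a strong barrier look weak.

In pooled stem cell screens, potent differentiation factors act within a day. The cells carrying them then grow slowly and die more often, so waiting several days removes the best hits. Both assays end up reporting what lasted.

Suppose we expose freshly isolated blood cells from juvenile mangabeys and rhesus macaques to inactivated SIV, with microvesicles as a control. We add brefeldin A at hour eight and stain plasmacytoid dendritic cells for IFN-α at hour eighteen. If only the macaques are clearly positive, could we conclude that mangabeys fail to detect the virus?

This design also reports only what lasts. The early signal is lost through secretion, which continues until brefeldin A arrives, so a brief responder would be wrongly called blind to the virus. Mangabeys induce IFN-α strongly by two hours and then decline sooner than macaques. Here it is the block that must move earlier, while the harvest can stay.

1. Stimulate both species immediately after isolation, since delays may weaken mangabey cells.
2. Add 10 µg/mL brefeldin A at two hours, and harvest at eighteen.
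3. Before claiming a defect, measure mRNA in unblocked cultures at 2, 4, 8 and 18 hours.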